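An assay adjusted to suit its most responsive target can put less responsive ones in the wrong category. The antibody MEM154, for example, identifies the V variant of a receptor on donor natural killer cells. Engineered lines with that variant can stain so faintly that they are labelled F, probably because they carry less receptor. A perfect donor control gives no warning, because it never tests the difficult case.

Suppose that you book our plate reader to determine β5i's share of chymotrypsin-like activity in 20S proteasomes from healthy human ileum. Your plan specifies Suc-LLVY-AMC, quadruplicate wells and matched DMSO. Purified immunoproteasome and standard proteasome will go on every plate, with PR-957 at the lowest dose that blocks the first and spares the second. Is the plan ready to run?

We would ask whether your positive control is easier to affect than parts of your sample, since it could then pass while they are misread. Immunoproteasome is your donor control. Ileum also contains intermediate proteasomes, and any that stay active will be labelled standard, just as faint V cells are labelled F. Your β5i share would come out low.

Please add a calibration first. The β1–β2–β5i intermediate requires more PR-957 than the other β5i-containing subtypes. The evidence is thin and comes from engineered cells, so titrate all four subtypes and your sample from 10 nM to 10 µM, with equal enzyme concentrations and pre-incubation times. Use the dose that fully inhibits this intermediate without affecting standard proteasome. If you cannot obtain the intermediate, use the highest dose that spares standard proteasome, and report your β5i share as a lower bound.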